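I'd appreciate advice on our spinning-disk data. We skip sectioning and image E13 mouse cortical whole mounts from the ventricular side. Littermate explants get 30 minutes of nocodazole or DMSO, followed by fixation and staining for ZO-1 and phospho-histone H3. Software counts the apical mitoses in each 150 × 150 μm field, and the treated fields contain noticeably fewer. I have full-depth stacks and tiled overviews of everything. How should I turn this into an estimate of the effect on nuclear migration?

A field of fixed size holds fewer cells when each cell takes up more surface. Nocodazole can cause exactly that, as progenitors lose height, the wall thins and endfeet broaden. A brief exposure may stretch apical distances about 1.2–1.3-fold. That costs roughly 20% of a count per length, and around a third of a count per area if both axes stretch. Not every lab finds the same response, so begin by checking your images.

1. In the overviews and stacks, measure along the apical surface between matched anatomical landmarks, following any curvature. Do this both mediolaterally and rostrocaudally.
2. For each axis, divide treated length by littermate control length, giving s₁ and s₂. Your area factor is s₁ × s₂, or s² if the two agree. Next time, also image before dosing, so you can divide the treated after/before ratio by the DMSO ratio.
3. Segment the ZO-1 outlines. Mean endfoot area should have grown by about that area factor. Reslice the stacks to look for thinning, and make sure both groups were mounted alike.
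4. Make the decisive adjustment for each treated explant: **corrected density = s₁ × s₂ × count / apical area scored**. A single length factor would undercorrect your fields if both axes expanded. Alternatively, count every apical mitosis in a region bounded by matched landmarks.
5. Compare groups with embryos as the replicates, propagating the error in both factors. Show the raw densities, the factors and the corrected densities.

Your deficit may shrink, vanish or reverse. If the factors are close to 1, the original comparison stands. Any shortfall left over is compatible with nuclei failing to reach the surface, but slower exit from mitosis can mask missing arrivals. For a numerical estimate of the migration defect, follow nuclei in living explants.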